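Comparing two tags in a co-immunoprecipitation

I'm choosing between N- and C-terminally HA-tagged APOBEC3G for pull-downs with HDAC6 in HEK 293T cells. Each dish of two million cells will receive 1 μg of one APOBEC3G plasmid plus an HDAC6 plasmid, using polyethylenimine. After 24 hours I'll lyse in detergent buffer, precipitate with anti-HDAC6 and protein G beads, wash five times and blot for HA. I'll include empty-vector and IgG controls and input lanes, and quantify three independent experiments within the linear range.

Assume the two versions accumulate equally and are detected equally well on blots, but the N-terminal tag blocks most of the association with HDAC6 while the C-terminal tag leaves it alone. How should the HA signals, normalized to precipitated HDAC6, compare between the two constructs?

The antibody captures HDAC6, and APOBEC3G stays on the beads through the washes to the extent that it is associated with HDAC6. The HA tag is used only for detection after denaturation, so its accessibility in the folded protein does not affect capture. Dividing the HA signal by precipitated HDAC6 corrects for differences in bait recovery. With equal accumulation and equal detection, that ratio directly compares how much of each version associates.

The C-terminally tagged construct should therefore give a much higher normalized HA signal than the N-terminally tagged one. If you set the C-terminal value to 1, the N-terminal value will be roughly the fraction of association that survives. Blocking 80%, for example, would leave about 0.2 after background subtraction, and a more complete block would bring it close to the IgG control. Input HA bands should match, HDAC6 recovery should be similar, and the empty-vector and IgG pull-downs should show little or no HA signal.

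Use the C-terminal tag, since the N-terminal version would substantially underestimate the association.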